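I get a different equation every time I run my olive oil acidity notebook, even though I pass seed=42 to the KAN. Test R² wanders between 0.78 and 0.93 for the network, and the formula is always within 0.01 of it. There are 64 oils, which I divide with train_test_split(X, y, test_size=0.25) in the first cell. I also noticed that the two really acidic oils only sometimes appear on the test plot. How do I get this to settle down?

Your split isn't seeded. The seed=42 goes to the KAN, but train_test_split has already shuffled the oils by then, so each run trains on a different 48. Change it to train_test_split(X, y, test_size=0.25, random_state=42), then restart the kernel and run everything twice to confirm. If anything still varies, put random.seed(42), np.random.seed(42) and torch.manual_seed(42) at the top and run on the CPU. Recreate the model each time, since rerunning only the fitting cell continues the previous training.

The two acidic oils probably explain much of the swing in R². It compares your errors with the spread of the test values, so including an extreme oil can raise it without the predictions being any better. More than half of random splits will have neither in the test set, and when both land there, the model has to extrapolate. The formula conversion is fine, given that it stays within 0.01.

Seeding makes the result repeatable, but a score from 16 oils is still noisy, so don't shop for the best seed. Use five-fold cross-validation repeated about ten times, with any scaling and band selection done inside each fold. Report RMSE in acidity units, with and without the two acidic oils. If the error on the ordinary oils stays steady while R² moves, the model was more stable than it looked.

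For the final equation, fit once on all 64 oils and quote the cross-validated error. Expect the folds to give different expressions, because correlated inputs can stand in for one another. If their predictions also differ much, shrink the network, allow only a few simple functions and keep the inputs that recur. Run PLS on the same folds as well, and use it if it does equally well.

If high acidity matters for your application, add eight to ten oils covering the gap and the top end. Until then, confirm high predictions by titration, since that part of the calibration rests on two samples.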